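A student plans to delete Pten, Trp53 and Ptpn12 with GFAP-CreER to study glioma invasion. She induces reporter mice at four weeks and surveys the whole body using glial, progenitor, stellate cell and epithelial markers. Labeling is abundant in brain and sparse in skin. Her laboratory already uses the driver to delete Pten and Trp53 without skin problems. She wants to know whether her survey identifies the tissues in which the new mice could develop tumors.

**Question 1. What could her survey have missed, and why is the earlier cross insufficient reassurance?**

It could have missed endothelium. None of her markers identifies that lineage, and labeled cells along vessels readily pass for Schwann cells or astrocyte endfeet. GFAP-CreER can recombine in a small percentage of skin endothelial cells. Whether they form tumors depends on the genes removed: Pten/Trp53 deletion produces no cutaneous vascular lesions, but additional Ptpn12 loss can produce angiosarcoma in nearly all animals. An earlier cross reveals only the lineages susceptible to that particular combination.

**Question 2. How should she repeat the mapping?**

She should induce reporters exactly as she will induce the experimental mice and keep uninduced controls. She should section the brain and other organs, even those that look blank, including mediastinum and skin from the head, extremities and perianal region.

The essential change is to add CD31 everywhere, prioritizing skin, and to find vessels before looking for reporter. Confocal stacks with nuclear ERG distinguish the lining from adjacent glia and pericytes, while PROX1 identifies lymphatics.

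For each site, she should divide double-positive cells by all endothelial cells examined. Finding none in N gives a 95% upper bound of roughly 3/N. Thus 300 negative cells still allow 1% labeling, and excluding 0.1% takes about 3,000. Counts should span sections and mice because labeled cells can cluster.

**Question 3. What should follow if endothelium is labeled?**

She should test current driver expression by co-staining CD31 with Cre or a transgene marker such as β-galactosidase. She should also inspect aging mice for dark skin lesions, which could require euthanasia before gliomas develop. Vascular masses need histology, CD31 and PROX1 staining, and PCR for recombined alleles. A malignant, CD31-positive, PROX1-negative mass supports angiosarcoma, and repeating the deletions with Tie2-CreER tests its origin. Because the evidence concerns one line on a mainly FVB background, she must establish the outcome in her own colony.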